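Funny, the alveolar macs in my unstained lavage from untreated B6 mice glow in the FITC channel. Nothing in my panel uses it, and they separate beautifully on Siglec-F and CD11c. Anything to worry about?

No, that's normal. Alveolar macrophages are strongly autofluorescent, especially around FITC, and with clean Siglec-F and CD11c separation you can carry on as you are. Keep recording the empty channel, since the glow is a free extra marker for them.

It does extend into neighbouring channels such as PE and BV510, so if you later measure a dim marker on these cells, put it on a red-laser dye such as APC and use an FMO control gated on the macrophages.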